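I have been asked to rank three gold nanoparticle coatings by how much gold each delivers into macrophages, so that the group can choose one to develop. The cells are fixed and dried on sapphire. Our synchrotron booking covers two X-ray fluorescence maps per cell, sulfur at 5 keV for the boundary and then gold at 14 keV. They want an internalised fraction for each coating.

A rushed ranking could reward a coating that merely sticks to the surface. Even dried cells can contract under 5 keV exposure, carrying surface gold inside the boundary I have just recorded. Aligning on a substrate mark would remove drift and leave that deformation untouched.

So I will collect every gold map first and finish with sulfur, at the shortest dwell that shows an edge. Labs differ on whether this contraction occurs, so I will compare photographs taken before and after exposure before I calculate any fractions.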